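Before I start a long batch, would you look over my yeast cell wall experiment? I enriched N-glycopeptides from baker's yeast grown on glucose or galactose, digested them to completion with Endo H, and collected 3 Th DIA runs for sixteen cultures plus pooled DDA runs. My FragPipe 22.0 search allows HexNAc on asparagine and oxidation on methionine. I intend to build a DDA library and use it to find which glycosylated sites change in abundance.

Your library approach suits these samples. The concern with this FragPipe version arises when a search includes many intact glycan compositions. Its default glyco-N-DIA export keeps only modifications that have UniMod identifiers, so unlisted glycans disappear and a direct DIA search is needed to see them.

Your Endo H digestion has trimmed the yeast glycans to a single GlcNAc on each occupied asparagine. That residue is the HexNAc in your search, and it is a standard UniMod entry, as is oxidation. The filter therefore has nothing to remove.

Search the pooled DDA files, filter to a 1% false discovery rate, export the library and quantify all sixteen cultures against it. Review peak shapes, missing values and agreement among replicates as you normally would. Then normalize, compare log intensities between the carbon sources, and correct for multiple testing. When you interpret the hits, remember that a site's signal can change with either protein abundance or occupancy. You can start the batch as planned.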